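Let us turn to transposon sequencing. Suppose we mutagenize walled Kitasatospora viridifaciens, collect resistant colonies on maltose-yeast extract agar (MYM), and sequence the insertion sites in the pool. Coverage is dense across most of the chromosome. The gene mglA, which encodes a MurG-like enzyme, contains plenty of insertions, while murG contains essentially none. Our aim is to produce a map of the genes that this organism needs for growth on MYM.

An insertion library contains only the mutants that survived being established on its first plates. A gap can therefore mean failed recovery, even where an established mutant would grow well. Loss of murG can behave this way on MYM, although MglA can replace the enzyme. Deeper sequencing cannot find mutants that never formed colonies.

So choose the recovery medium separately. Split the freshly mutagenized cells between MYM and L-phase medium, or LPMA, which contains 20% sucrose. Moving the finished MYM library onto LPMA would be too late. Keep the LPMA arm there through selection and purification, sample it, and then transfer it promptly to MYM, since long osmotic stress can select wall-free variants. Insertions that appear only in that arm and persist after transfer point to a recovery problem.

This extends qualitative evidence from targeted murG deletion, so verify it directly. Make that deletion on LPMA, exclude intact copies by sensitive PCR because the cells carry multiple chromosomes, and compare independent mutants with the parent after a week on MYM.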